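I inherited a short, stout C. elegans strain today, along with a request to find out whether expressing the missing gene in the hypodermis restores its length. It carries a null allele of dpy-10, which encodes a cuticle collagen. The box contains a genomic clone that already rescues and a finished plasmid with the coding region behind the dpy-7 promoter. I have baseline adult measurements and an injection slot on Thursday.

My numbers will come from array carriers growing longer than their siblings if the promoter delivers the missing product when it is needed. Is there any reason to doubt that here?

There would be with a Smad such as SMA-3. The dpy-7 and rol-6 promoters can fail to rescue it despite hypodermal activity, possibly because they cycle with the molts. For that job I would start with elt-3, and test any failed construct alongside pharyngeal expression before dismissing the hypodermis. Even that preference rests on mixed evidence and would need a direct comparison.

But my gene encodes a cuticle collagen. Expression during cuticle synthesis is just what it needs, so the concern does not apply. I will use the dpy-7 plasmid as it stands.

On Thursday I will inject it with a fluorescent marker, then establish several lines from glowing larvae. Once synchronized animals are all laying, I will measure them and calculate 100 × (transgenic mean / sibling mean − 1) per line. The genomic clone will show me how complete the rescue is.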